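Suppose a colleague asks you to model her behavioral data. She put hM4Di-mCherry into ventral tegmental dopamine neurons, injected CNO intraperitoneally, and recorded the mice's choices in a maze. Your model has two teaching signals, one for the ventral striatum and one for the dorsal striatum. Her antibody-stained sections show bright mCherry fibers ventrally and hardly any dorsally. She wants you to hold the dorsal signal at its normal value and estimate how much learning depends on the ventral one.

Fit that model as requested, and any deficit caused by lost dorsal dopamine may be credited to the ventral pathway. The fit could look excellent while the estimate is wrong.

Ask yourself what her antibody found. It found a tag attached to a receptor. An axon can carry too little receptor to see, even after amplification, and still release less dopamine because CNO has quieted its cell body.

So before fixing that parameter, ask for a map made with unfused mCherry. You want comparable vectors, injections and expression times, similar labeled cell bodies, and identical staining and imaging. Check the substantia nigra for spread. If the free reporter reaches the dorsal striatum, or if she has no such map, let both signals vary, and tell her if the choices cannot separate them. Call the dorsal signal normal only after measuring release there with and without CNO.

To isolate accumbens-projecting neurons, she should repeat the task with retrograde Cre-dependent Flp in the accumbens and Flp-dependent hM4Di in the midbrain. Even then, their collaterals remain exposed.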